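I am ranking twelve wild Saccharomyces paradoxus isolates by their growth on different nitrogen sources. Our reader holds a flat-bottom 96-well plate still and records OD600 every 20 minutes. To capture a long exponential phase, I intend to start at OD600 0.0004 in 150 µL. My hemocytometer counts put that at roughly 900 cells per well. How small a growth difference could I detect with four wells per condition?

Ordinarily you would estimate precision from the cell count, which gives about 3% for 900 founders, but that misses an optical error. These yeast will sink and divide where they land, forming isolated microcolonies. The beam covers only part of the floor, so wells with equal biomass can trace different curves. Your detection limit has to be measured after you have obtained an even lawn.

Raise the volume to 200 µL, since shallower cultures tend to form mounds. Measure log-phase precultures in a standard spectrophotometer, and pilot final OD600 values of 0.003, 0.01 and 0.03 in at least four wells each. Leave shaking off, because it can clump cells. Include your poorest nitrogen source.

After about a day, examine the well bottoms. Adopt the lowest density that gives both continuous coverage and overlapping curves. Expect something near 0.01, although that figure has limited support and may shift for wild isolates. Then use the spread among independent cultures at that density to calculate the difference you can detect.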